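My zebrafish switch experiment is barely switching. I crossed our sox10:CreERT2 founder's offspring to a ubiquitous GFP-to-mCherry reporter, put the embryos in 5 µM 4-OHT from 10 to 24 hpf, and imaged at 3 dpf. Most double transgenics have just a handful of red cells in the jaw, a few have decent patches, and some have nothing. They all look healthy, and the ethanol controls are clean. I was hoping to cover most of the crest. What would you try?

I'd first try fresh, heated 4-OHT at 10 µM, from 6 to 48 hpf. Stored stocks lose potency, and heating an ethanol aliquot at 65 °C for ten minutes helps restore it. Treat dechorionated embryos in the dark and refresh at 24 hpf. Since sox10 only comes on around 11 hpf, your current window also gives CreERT2 little time to accumulate.

The next suspect is weak or variegated driver expression. Offspring of one founder can carry different insertions, which would fit your spread. Cross several carriers individually and split each clutch between the old and new treatments. Improvement everywhere points to treatment, while consistent differences between parents point to the driver. A cre in situ at 14 to 18 hpf will show which cover the crest.

The reporter could also recombine poorly. Inject about 25 pg of Cre mRNA into one-cell reporter embryos, which should turn almost entirely red. If they don't, change to a proven single-insertion stock of ubi:Switch.

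Score some fish at 5 dpf too, because mCherry builds slowly after switching. Longer treatment can label non-crest cells such as oligodendrocytes, and the ear expresses sox10 early, so shorten the window once it works. If every carrier stays patchy, screen new founders, or use constitutive sox10:Cre if coverage matters more than timing.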